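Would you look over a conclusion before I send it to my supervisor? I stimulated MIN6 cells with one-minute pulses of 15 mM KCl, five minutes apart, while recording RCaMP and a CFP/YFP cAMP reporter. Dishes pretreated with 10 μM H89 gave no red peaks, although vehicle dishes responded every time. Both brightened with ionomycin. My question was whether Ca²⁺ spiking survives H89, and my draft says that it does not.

Your data show that the RCaMP response disappears, but spikes may remain. Early RCaMPs are half saturated near 1 μM Ca²⁺, so they can respond strongly to ionomycin and still miss small rises. YC-Nano50, half saturated near 50 nM, can reveal those rises.

1. Transfect parallel dishes with YC-Nano50 and RCaMP. Exclude the cAMP reporter, which occupies the same CFP/YFP channels.
2. Repeat your pulse schedule on both kinds of dish, with vehicle or H89. Apply H89 beforehand and include it in every wash.
3. Normalize the background-subtracted yellow/cyan ratio and red intensity to baseline, and check that both track every vehicle pulse.
4. Count YC-Nano50 rises that follow pulses, reverse, and exceed buffer-only responses.

If YC-Nano50 alone responds, write that spikes persist in parallel cells but escape RCaMP. Similar ratio peaks would not prove equal amplitudes, because this sensor saturates. If neither responds, exclude resting saturation before writing "no detectable spikes."

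The evidence for this H89 effect is thin and uncalibrated, so let this check decide at your dose.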